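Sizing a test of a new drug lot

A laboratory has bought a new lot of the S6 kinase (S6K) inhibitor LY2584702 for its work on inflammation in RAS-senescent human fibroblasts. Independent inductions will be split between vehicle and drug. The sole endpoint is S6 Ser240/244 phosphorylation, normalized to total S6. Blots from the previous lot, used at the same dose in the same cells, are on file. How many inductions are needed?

Caution would be needed if loss of phospho-S6 were being used to forecast cytokine expression. In these cells, LY2584702 suppresses the marker but lowers IL1A and IL1B only slightly, so an effect borrowed from S6K knockdown or mTOR inhibition would be too large.

Here phosphorylation is itself the endpoint, and the earlier data concern the same compound. Use them directly. Calculate the mean and standard deviation of the paired differences in log signal, enter both in an ordinary paired t-test power calculation, and run that many inductions.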